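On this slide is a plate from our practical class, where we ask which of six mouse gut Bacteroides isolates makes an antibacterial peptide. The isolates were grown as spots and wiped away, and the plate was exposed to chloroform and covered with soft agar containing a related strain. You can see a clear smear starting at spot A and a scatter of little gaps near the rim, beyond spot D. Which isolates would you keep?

Perhaps you want to call the smear a bad pour and blame the gaps on a phage from D. But think about what we did. We ran liquid across the surface. If a peptide barely diffuses into agar, it may still be lying there, ready to be washed along. So poor diffusion can put real inhibition a long way from its maker, and everything on this slide could have come from A.

How would you find out? First, sketch the footprints, the smear and the gaps, leaving the gaps unassigned. Then, and this is the essential part, give each of the six isolates its own plate. Process a seventh with no producer, to see whether your technique alone makes holes. Keep whichever isolates inhibit again, and do not insist on a circle or on the same shape twice.

The washing explanation rests on limited observations, so pour replicates from different edges and see whether the smears turn too. And remember that a smear alone cannot tell you that the inhibitor is a peptide.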